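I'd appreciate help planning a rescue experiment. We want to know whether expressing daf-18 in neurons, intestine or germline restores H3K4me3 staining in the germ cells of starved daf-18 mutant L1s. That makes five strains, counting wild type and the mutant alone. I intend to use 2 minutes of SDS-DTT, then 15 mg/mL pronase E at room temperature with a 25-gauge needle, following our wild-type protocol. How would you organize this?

Find out first how long each line takes to digest. Strains seem to need from about 7 to 30 minutes, though the evidence is only anecdotal, and unequal antibody access could mimic or hide rescue.

On two days, digest duplicate pellets matched in age and size, at most 40 µL, with the same reagents and shearing. With labels coded, inspect 1–2 µL every few minutes, beginning before minute 7. Once fragments and dustlike single cells start increasing, add 900 µL of egg buffer per 100 µL of pronase. Confirm internal staining with a control antibody in all five strains.

Divide background-subtracted germ cell signal by that of the nearest somatic nucleus. Since this isn't proven to cancel digestion effects, check it on shorter and longer digestions of one line.

Is watching the tubes sure to improve the comparison? No. It produces stainable larvae, but an advantage over fixed timing hasn't been demonstrated. It is cheap, so keep doing it unless all the pilots agree, in which case use one time with spot checks.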